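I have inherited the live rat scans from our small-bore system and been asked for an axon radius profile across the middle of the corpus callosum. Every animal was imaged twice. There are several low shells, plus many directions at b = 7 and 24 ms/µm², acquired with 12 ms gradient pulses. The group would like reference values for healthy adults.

Above all, I need to calculate the radius twice, from the spherical mean (SM) and the spherical variance (SV), and see whether they match. One axonal compartment must give one answer on any magnet. Rescanning a rat would simply reproduce any model error.

I will keep to coherent fibers, since crossings and strong dispersion destroy SV. I also need negligible extracellular signal and pulse duration δ ≫ r²/D₀, taking D₀ ≈ 2.5 µm²/ms.

I will fit each shell with spherical harmonics through order six under a Rician likelihood. The zeroth- and second-order coefficient norms, divided by the unweighted signal, give SM and SV. I will average them within segments to reach an SNR near 100 or better, then simulate our noise, which could lift weak SV and fake a mismatch.

A standard-model fit to shells at b ≤ 6 supplies the parallel diffusivity D∥. For the high shells, I set y = √b·SM or y = b^(3/2)·SV/(2bD∥ − 3) and solve r⁴ = ln(y₁/y₂)/(κ₂ − κ₁). Index 1 marks b = 7, and κ = 7γ²G²δ/(48D₀), with gyromagnetic ratio γ and gradient amplitude G.

Next come paired tests of the radius difference in each segment. For each rat's profiles, I want Lin's concordance and its accuracy coefficient, which is concordance over Pearson correlation. Passing means no systematic offset and agreement approaching that between sessions.

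If they split, I will sweep D₀ and especially D∥, accepting only plausible values, and plot the gap against dispersion. Should it persist, both go into the reference table as effective MR radii.

I cannot just retreat to SV. Somas cancel there, but thick glial processes can raise both estimates, usually SM more. That explanation remains unproven in tissue because glial relaxation and exchange are uncertain. Even a match would not prove that I am measuring only axons.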